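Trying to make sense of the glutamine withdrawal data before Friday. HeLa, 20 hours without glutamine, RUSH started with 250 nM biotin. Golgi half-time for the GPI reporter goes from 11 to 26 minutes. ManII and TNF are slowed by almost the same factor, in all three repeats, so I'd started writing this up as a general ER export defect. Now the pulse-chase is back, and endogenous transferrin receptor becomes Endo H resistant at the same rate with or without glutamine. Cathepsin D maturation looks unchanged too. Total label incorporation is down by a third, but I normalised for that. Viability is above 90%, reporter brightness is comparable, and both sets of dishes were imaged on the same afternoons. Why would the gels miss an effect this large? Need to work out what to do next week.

My best bet is that the gels are right and I'm measuring slower release from the hook. Three different reporters slow by the same factor, but all share biotin uptake and unhooking, so their agreement can't establish a general defect. Two endogenous cargoes that need no biotin are unaffected. My 250 nM is far below the usual 40 µM, so reduced biotin uptake or more streptavidin hook after withdrawal could make release limiting. Similar reporter brightness excludes neither.

Next week I'll run the GPI reporter with and without glutamine at 250 nM, 4 µM and 40 µM biotin, and blot for the hook. If the gap closes at high biotin, it's a release effect, and I'll repeat ManII and TNF at 40 µM. Before Friday, I can check the existing curves for a longer lag, which would fit, though not prove, this.

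I also need to check whether the starved cells got glutamine back in the labelling or chase medium, since recovery could hide a real defect, and whether my chase points could resolve a 15-minute delay. If either is doubtful, I'll repeat with withdrawal maintained, a short pulse and sampling every 10 minutes.

If the gap survives saturating biotin, I'll follow Endo H resistance of a glycosylated RUSH reporter and transferrin receptor in the same dishes, to separate cargo from assay differences. Sorting of these cargoes could really be slower, so I'd also fuse one to self-aggregating FKBP and release it with 50 µM of the ligand SLF in each condition's own medium. A delay seen only with RUSH would point to release. For Friday, I'll report delayed RUSH arrival at low biotin and drop the general export claim.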